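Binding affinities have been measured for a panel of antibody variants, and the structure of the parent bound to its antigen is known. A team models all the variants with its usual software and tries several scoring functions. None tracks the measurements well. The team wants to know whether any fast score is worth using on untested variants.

**What did the comparison actually test?**

It tested each score in combination with one model builder, and either could be responsible for the failure.

**Would more models or extra cleanup reveal which?**

They would not do so reliably, since a builder's systematic errors can outlast averaging, minimization and side-chain repair.

**What should come next?**

Use at least two builders, including Rosetta, for about twenty models per variant each, holding template and minimization constant. Correlate mean scores with measured binding free energies, and verify the best combination on unseen variants. Improvement is possible but not assured.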